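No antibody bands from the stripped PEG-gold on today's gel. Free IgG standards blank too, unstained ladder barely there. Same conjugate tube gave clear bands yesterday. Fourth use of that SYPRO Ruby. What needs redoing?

Redo only the stain for now. Blank IgG standards and a faint ladder point to exhausted SYPRO Ruby, and give you no reason to remake the conjugate.

Rinse the same gel in water and leave it in fresh stain overnight, covered. Wash for 30 minutes in 10% methanol with 7% acetic acid, rinse, and image with yesterday's settings.

If it's still faint, check the imager's excitation and filter, using yesterday's gel if you kept it. If those are fine, rerun the gel with fresh fixative and stain.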